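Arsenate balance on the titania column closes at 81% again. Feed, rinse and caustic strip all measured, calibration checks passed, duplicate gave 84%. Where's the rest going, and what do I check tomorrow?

My best bet is that it is still on the titania, since arsenate binds strongly and caustic often leaves a slowly released tail. Two results at 81% and 84% point to something systematic. Next most likely is low analytical recovery in the caustic matrix, which clean calibration checks would miss, followed by uncounted liquid or fines.

Tomorrow, first spike a diluted, acidified strip sample and measure it at two dilutions. Spike recovery outside about 90 to 110%, or disagreement between dilutions, calls for matrix-matched standards or standard additions. If you use molybdenum blue, neutralize first, because the colour depends on acidity.

Meanwhile, pass five to ten bed volumes of 1 M NaOH slowly, if the media and hardware tolerate it, with a pause of a few hours. Collect fractions separately. A jump in arsenic after the pause shows slow desorption, so lengthen the routine strip. Also confirm that the balance includes all loading effluent, column holdup and the rinse after stripping, using weighed volumes corrected for density.

If the gap remains, digest inlet, middle and outlet portions of the bed alongside unused titania, plus any trapped fines. Complete dissolution usually needs HF and a lab equipped for it, so XRF may be easier. Arsenic on the solid closes the balance, and you can report it as the retained fraction.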